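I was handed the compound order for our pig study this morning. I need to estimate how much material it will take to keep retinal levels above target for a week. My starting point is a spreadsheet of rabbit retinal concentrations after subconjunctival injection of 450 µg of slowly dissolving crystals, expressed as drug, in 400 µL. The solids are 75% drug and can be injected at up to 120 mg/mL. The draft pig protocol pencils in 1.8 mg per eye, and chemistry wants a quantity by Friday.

What catches my eye is the 400 µL, far more liquid than this dose needs. Minimum volume is dose over the product of drug fraction and maximum injectable solids concentration, so 450/(0.75 × 120) gives just 5 µL.

My instinct says that a wide bleb helps by covering more sclera. Yet a concentrated depot can deliver severalfold more to the retina, possibly because it meets fewer conjunctival vessels and lymphatics. Scaling directly from this spreadsheet could build an avoidable loss into the whole order.

I will therefore request a rabbit bridging experiment at 5 and 400 µL, with equal drug and excipient masses and different amounts of saline. Beforehand, I will assay what exits the needle, and raise the small volume only if settling or dead space makes it unreliable. Injections will be posterior, since our target is retina rather than cornea, and I want reflux recorded.

I can tentatively anticipate a 3- to 20-fold improvement. For 80% power at two-sided 5% significance, I need about 1 + 16(s/ln R)² animals per arm, with R the fold difference and s the standard deviation of the natural logs in my spreadsheet. Should s be 1.0, planning for R = 3 means 15.

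Our assay must quantify the dilute arm and any active metabolites. If the compound binds melanin, I need pigmented animals and retina cleanly separated from choroid and pigment epithelium, which can run tenfold higher.

I also want injection sites assayed early and late. Low recovery straight away would suggest reflux or underdosing, and a faster fall would support the still untested clearance idea.

The evidence is too slight to supply a scaling law, and I would not borrow it for solutions, early peaks, polymer-controlled release or another route. Pigs will probably have lower levels and need their own pilot. Their draft dose fits in 20 µL. On Friday I will order enough for the bridge and that pilot, and let those determine the main batch.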